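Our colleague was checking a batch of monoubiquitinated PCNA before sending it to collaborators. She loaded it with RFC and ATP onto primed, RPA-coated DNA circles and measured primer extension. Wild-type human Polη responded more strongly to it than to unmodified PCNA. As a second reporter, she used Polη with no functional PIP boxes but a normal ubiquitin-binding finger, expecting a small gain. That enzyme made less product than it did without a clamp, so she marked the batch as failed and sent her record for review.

Loaded PCNA, with or without ubiquitin, reduces extension by Polη lacking every PIP box, probably by hindering access to the primer end. The finger needs at least one box to deliver stimulation, so her criterion would fail good batches.

She should divide the fraction of primers extended with each clamp by the fraction without one, expecting values below one for the mutant. Wild type's extra response supports passing the batch. Because the mechanism is only inferred, she should check that omitting RFC removes the decrease.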